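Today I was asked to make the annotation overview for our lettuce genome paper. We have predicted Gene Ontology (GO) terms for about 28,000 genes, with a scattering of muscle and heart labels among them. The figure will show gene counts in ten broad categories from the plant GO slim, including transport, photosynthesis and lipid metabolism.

Trouble arises when detailed labels are filtered by deleting non-plant branches, since valid plant terms can sit beneath them. That calls for building upward from plant-wide experimental terms, reviewing conflicts, and remapping excluded predictions to their closest allowed ancestors.

My figure needs only ten broad categories, so nothing needs pruning and the slim suffices. I will map the unpruned annotations through "is a" and "part of" links, count each gene once per category, and plot the totals. The caption will say that the categories overlap and the annotations are predicted.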